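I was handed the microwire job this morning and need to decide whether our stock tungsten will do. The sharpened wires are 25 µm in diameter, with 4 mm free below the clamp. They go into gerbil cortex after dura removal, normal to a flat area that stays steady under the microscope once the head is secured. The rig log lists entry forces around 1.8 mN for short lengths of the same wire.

What holds my tip in place? On a sheathed ganglion that could roll or deflect the point, I could count on nothing and would use K = 2. My surface is flat, steady and square to the wire, so the customary K = 0.7 fits.

For round wire, I = πd⁴/64. Taking E as roughly 400 GPa and L as 4 mm, I get a buckling load π²EI/(KL)² near 10 mN. That leaves about fivefold room for scatter. I'll use the stock wire and watch the first force traces for the sudden drop at puncture.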